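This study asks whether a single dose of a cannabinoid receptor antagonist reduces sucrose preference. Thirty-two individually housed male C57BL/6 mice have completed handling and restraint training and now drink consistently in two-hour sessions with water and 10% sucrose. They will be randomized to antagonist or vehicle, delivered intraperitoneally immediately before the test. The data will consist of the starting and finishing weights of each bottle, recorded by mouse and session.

Preference will be calculated as 100 × sucrose / (sucrose + water). We will not simply compare dosing day with training, because an unfamiliar injection can add roughly half a millilitre of water intake even in well-handled mice. With sucrose unchanged, that can remove around twenty percentage points, imitating anhedonia or obscuring a drug effect. About two weeks are therefore allotted to preparation.

**Reference ranges.** Four uninjected sessions will define the ranges for water intake and preference. Weights will be converted to volumes, empty-cage drip will be subtracted, and the two fluids will be tabulated separately.

**Habituation.** Every mouse will receive a real vehicle injection immediately before its session on consecutive days, including weekends, until dosing. Alternate-day scheduling is excluded because water can rise after each injection and settle in between. With daily injections, the response is expected to diminish over several sessions.

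**Readiness.** Water intake on injected days will govern the start date. We will require three consecutive sessions in which water and preference lie within their reference ranges, and will prolong habituation while water remains elevated. Stable sucrose intake, stable total intake and normal drinking on uninjected days will not qualify, since each can coexist with a continuing response.

**Comparison.** Each mouse's baseline will be the mean of its final three vehicle sessions. Change from baseline will be compared between the antagonist group and the concurrent vehicle group.

**Interpretation.** Both volumes will be analyzed before preference. A rise in water across groups, including vehicle, will prompt further habituation and a retest. A fall in preference without a fall in sucrose intake will not be reported as reduced reward.

**Limitations.** The supporting evidence is narrow, the three-session rule is unvalidated, and stress is only the presumed cause. Daily spacing has not been distinguished from accumulated experience. We will therefore plot our own vehicle response throughout preparation.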